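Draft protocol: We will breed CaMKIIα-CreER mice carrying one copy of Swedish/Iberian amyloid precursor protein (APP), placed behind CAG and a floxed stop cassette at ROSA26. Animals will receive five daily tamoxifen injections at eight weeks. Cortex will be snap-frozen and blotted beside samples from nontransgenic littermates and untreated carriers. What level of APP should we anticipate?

Comments: Inducible expression invites the question of whether an intermediate is being trusted on its performance elsewhere, since one unsuitable link can silence a whole system. When CreER drives tetO-APP through a tTA converter, the apparently stronger ztTA can inexplicably give no cortical transgene, while ROSA-LNL-tTA gives two to three times endogenous APP.

That failure requires a converter, and your design has none. Excision puts APP directly under CAG, and one copy of this allele gives about twice the endogenous level. Proceed as drafted.

1. Induce at eight weeks and collect cortex two weeks later.
2. Blot for total APP with Y188, and for GAPDH.
3. Divide each APP/GAPDH ratio by the nontransgenic mean, expecting about 2 in induced carriers.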